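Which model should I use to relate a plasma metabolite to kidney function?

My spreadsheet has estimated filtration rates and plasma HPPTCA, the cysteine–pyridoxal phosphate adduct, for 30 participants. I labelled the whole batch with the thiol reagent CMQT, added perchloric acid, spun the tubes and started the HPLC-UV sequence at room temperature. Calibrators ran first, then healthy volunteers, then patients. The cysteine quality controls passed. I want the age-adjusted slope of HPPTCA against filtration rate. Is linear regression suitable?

A regression on these numbers could mistake injection order for kidney disease. Residual CMQT labels HPPTCA gradually once acid is added, so its peak rises for around five hours. Your calibrators had the least time to react, which inflates later results, and your patients had the most. Cysteine controls cannot reveal this because their labelling finishes within minutes.

Repair the measurements before choosing a model.

1. If the vials have stayed acidic at room temperature, with their CMQT, for between five and about 48 hours, reinject them all, including the calibrators.
2. Otherwise, prepare new aliquots and leave them at room temperature for five hours between adding acid and spinning.
3. Verify the plateau with hourly injections of one fresh preparation and another injection the next day, since the timing rests on one laboratory's experience.
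4. Randomize the sample order and calibrate by peak height in spiked pooled plasma, subtracting the pool's own signal.

Then regress HPPTCA on filtration rate and age, and inspect the residuals. Adding run order as a covariate cannot reliably rescue the original data, because order and disease are confounded.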